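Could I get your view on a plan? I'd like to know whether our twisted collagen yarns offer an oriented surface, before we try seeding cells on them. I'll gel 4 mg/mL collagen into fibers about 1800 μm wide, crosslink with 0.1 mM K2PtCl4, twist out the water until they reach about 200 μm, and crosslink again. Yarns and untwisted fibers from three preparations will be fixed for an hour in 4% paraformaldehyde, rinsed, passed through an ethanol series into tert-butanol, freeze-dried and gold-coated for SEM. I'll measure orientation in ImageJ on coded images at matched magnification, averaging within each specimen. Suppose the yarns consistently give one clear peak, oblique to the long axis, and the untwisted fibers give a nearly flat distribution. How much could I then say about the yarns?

The main thing to ask is whether preparation could create the pattern. Paraformaldehyde stabilizes collagen only moderately, and ethanol shrinks it, so wrinkles could form. Shrinkage of an unoriented cylinder, however, should give axial or circumferential creases, with no reason to favor one helical direction across three preparations. Freeze-drying from tert-butanol limits collapse, although solvent crystals can leave local imprints. Your wetter, more vulnerable untwisted fibers also received the platinum, solvents and gold without acquiring a direction. Drying could shift the angle, but is very unlikely to have produced the peak.

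ImageJ also responds to any edge, so folds left by twisting count alongside fibrils, especially where gold obscures fine gaps. Those folds would still be real oriented topography, and higher magnification would show which feature dominates. Curvature distorts angles near the edges, so measure along the central strip.

You could therefore say that twisting reproducibly gives the yarns an oriented surface, consistent with a helical arrangement, which the untwisted fibers lack. Check that the handedness matches your twist, and report the angle as that of dried specimens. The images would not establish interior alignment or cell guidance, but they would be a sound basis for going ahead with seeding.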